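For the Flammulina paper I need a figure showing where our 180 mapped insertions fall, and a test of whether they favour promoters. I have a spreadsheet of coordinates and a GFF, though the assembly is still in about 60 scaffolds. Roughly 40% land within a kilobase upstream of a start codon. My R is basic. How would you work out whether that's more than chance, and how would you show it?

Compare your 40% with the fraction of the genome lying within 1 kb upstream of a start codon. In a compact fungal genome that could be 25 to 35%, so enrichment may be modest. Sixty scaffolds are fine.

- Import the GFF with rtracklayer and take each gene's full CDS span. In GenomicRanges, use promoters(cds, upstream=1000, downstream=0), trim to scaffold ends and merge with reduce(ignore.strand=TRUE).
- Divide the total width by assembly length, excluding gaps and unmappable repeats from both, to get p. Run binom.test(72, 180, p) with your exact count.
- Plot insertions as ticks along scaffolds sorted by length, beside observed and expected percentages for promoters, gene bodies and other DNA, with 95% confidence intervals.

If junction recovery used restriction enzymes, compare against random positions matched for distance to those sites.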